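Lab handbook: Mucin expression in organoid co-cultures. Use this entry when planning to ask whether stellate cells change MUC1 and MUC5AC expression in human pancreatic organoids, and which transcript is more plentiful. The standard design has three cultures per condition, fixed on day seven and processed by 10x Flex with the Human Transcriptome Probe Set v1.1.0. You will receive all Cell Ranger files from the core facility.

Most people would first plot both genes from the default matrix. That matrix adds each gene's probes together, and in this system one probe can account for almost everything, even for an abundant transcript.

1. Open the raw probe-by-barcode matrix for your well-detected key genes. Pool each probe by cell type and sample, including cells that should lack mucins, since they reveal unexpected signal.

2. Compare probe totals, then normalized fold changes between conditions. Totals expose imbalance, while fold changes show whether it affects your comparison.

3. Keep the default sums when fold changes agree, because a constant factor cancels. Use another assay if they diverge beyond replicate scatter, weak probes are too sparse to assess, or negative cells clearly exceed ambient background.

4. Confirm any MUC1 versus MUC5AC ranking independently. Neither even probe counts nor filtering guarantees equal detection of different genes.

5. If you want an alternative summary, calculate each probe's mean raw count over all cells, zeros included. Remove probes below 20% of their gene's highest mean, average the remainder within each cell, and normalize. Expect to lose about 30% of probes, some possibly through counting noise in barely detected genes.

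6. Compare retained probes between sequencing runs, as they can differ. If so, try one shared list first. Keep sums for integer-count models, because averaging produces fractions.

7. Repeat the main comparison with sums and examine individual probes wherever conclusions differ. Agreement cannot validate a dominant probe, since both summaries depend on it.

Is filtering certain to improve the answer? No, it has not been shown to be more accurate than summing. Unequal probe efficiency is the likely but untested explanation. Weak probes could instead cover little-used isoforms, or strong ones could bind related transcripts, and inspection does not settle which. Report sums for changes that pass step 3, and validate the rest.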